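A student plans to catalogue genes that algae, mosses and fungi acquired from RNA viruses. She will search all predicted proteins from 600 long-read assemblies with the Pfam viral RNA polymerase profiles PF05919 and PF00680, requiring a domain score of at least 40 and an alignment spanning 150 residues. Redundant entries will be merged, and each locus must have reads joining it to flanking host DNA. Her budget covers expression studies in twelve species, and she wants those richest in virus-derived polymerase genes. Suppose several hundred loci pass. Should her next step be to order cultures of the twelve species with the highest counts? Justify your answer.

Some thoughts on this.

What would make a species rise to the top of this list? Contaminating viral sequence is one possibility, but DNA assemblies and reads joining each locus to host flanks largely exclude it. Merging handles duplicate records, and the score and length cutoffs should remove most chance matches. So the loci are probably real genomic sequences with real similarity to the profiles.

Whether that similarity means RNA virus ancestry is less certain. PF05919 describes mitovirus polymerases, and PF00680 covers a broad group of picorna-like polymerases. In an RNA virus genome, a hit is easy to interpret. Whole eukaryotic proteomes, however, contain many reverse transcriptases from retrotransposons and organellar group II introns, and these share the polymerase palm fold and related catalytic motifs. Because that resemblance is structural and ancestral, it can extend across 150 residues, and I would not trust a score of 40 to exclude it when no competing profile is offered. Such elements also pass the flanking DNA test perfectly.

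Ranking by count makes this more serious. True viral acquisitions are plausible, particularly from mitoviruses, but retroelements can occupy thousands of distinct loci in one genome. Even a small fraction crossing the threshold could outnumber the true cases, and diverged copies would survive merging. I cannot say what fraction of her hits they would be, but I see a substantial risk that the top twelve would be chosen for their retroelement content.

She should not order cultures yet. First she should search the passing proteins against all of Pfam, including reverse transcriptase profiles, and set aside those better explained as retroelements. Then she should place the survivors in trees containing both viral polymerases and reverse transcriptases. The twelve species should be chosen by recounting only the loci that group convincingly with RNA viruses.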